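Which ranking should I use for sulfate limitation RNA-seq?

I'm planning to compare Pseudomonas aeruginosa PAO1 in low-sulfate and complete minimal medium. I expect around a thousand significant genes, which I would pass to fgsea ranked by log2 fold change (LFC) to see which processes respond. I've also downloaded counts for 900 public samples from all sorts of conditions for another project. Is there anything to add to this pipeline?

The detail that stands out is that you are ranking significant genes by fold change. In P. aeruginosa, those with higher transcriptional plasticity (TP), meaning variability across conditions generally, show larger changes. In M. tuberculosis this steers enrichment toward pathways that habitually vary. That pathway effect isn't established for your species, but your download lets you check.

Start with the 900 samples. Filter out genes that are never expressed or shorter than 150 bp, normalize using trimmed mean of M-values, and get RPKM. Then filter out genes with no expression in over 1% of samples, genes in the bottom 1% for Shannon diversity of RPKM, and samples lacking expression of over 5% of genes. Take each gene's mean and standard deviation of log2(RPKM + 1), and fit `loess(sd ~ mean, span = 0.7, degree = 1)`. TP equals the residual plus the mean of the fitted values.

Now take your sulfate genes at adjusted P < 0.05 and get the Spearman correlation of TP with |LFC|. If there is no positive relationship, or too few genes to fit stably, your pipeline stays as it is.

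Otherwise, fit `loess(log10(abs(LFC)) ~ log10(TP), span = 0.5, degree = 1)` once for genes going up and once for those going down. Your new statistic is sign(LFC) × (10^e + 10^m), using each gene's residual e and the mean fitted value m for its direction. Spell that out in your methods, as the more familiar 10^(e+m) produces different enrichment weights. Its magnitude should barely correlate with TP, and the span is the first thing to try changing if it still does. Passing shows only that the calculation worked.

Give fgsea the same genes under each statistic, and tag pathways as gained, lost or consistent at adjusted P < 0.1. Neither version is known to be more accurate. Show both, follow up gains with an independent experiment, and don't write off a sulfur pathway because it drops out.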